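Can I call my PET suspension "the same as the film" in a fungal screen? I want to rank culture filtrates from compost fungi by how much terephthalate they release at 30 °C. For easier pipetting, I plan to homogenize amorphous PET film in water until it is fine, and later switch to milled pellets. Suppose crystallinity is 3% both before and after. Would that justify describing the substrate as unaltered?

No. The noncrystalline part of PET has mobile and rigid fractions, and prolonged wet homogenization shifts amorphous film toward the rigid one while crystallinity barely moves.

To see this, take first-heating scans of film and dried particles on a differential scanning calorimeter calibrated for heat capacity. Only mobile material contributes to the step at the glass transition, ΔCp, so:

- Mobile fraction = ΔCp/(0.405 J/(g·K)).
- Crystallinity = (ΔHm − |ΔHcc|)/(140 J/g), using the melting and cold-crystallization enthalpies.
- Rigid fraction = 1 − crystallinity − mobile fraction.

Pellets also gain rigid material when milled without pre-freezing, so chill yours in liquid nitrogen first. Why do they gain it? Frictional heat is the likely cause, although that is unproven. Your decision doesn't depend on it, because the scan shows the shift whatever its origin.

The roughly twofold advantage of pre-frozen powders, made in different mills, is known for the cutinase Cut190*SS over three days at 63 °C. To check your filtrates, mill one lot in one mill with and without freezing, and compare release from equal masses before it plateaus. For the screen itself, describe the substrate by all three fractions.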